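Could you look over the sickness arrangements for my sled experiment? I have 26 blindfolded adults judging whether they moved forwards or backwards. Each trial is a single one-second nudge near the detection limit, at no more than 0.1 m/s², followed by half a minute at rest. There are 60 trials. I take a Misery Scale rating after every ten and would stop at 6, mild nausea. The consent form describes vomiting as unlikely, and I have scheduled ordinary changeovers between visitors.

Your arrangements are reasonable, and you can run the experiment as planned.

A stop at 6 becomes unreliable when provocative motion is sustained, as with many minutes of strong, slow oscillation. Sickness then accumulates, and mild nausea can turn into vomiting within seconds. Such protocols need either an earlier stop or preparations for vomiting as a routine event.

Your participants receive barely perceptible nudges and spend almost the whole visit at rest. The sustained stimulus that drives that escalation is absent, so I would proceed as follows.

1. Take a baseline rating, and rebook anyone who arrives feeling unwell.
2. Keep the ratings after every ten trials and the stop at 6. Tell people that they can report discomfort or withdraw at any time.
3. Retain your consent wording and changeover times, with a sick bag available as usual.
4. Log any symptoms, and check that each person feels well before leaving.

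There is no reason to recruit extra people to cover vomiting. Revisit the plan if you later add continuous, stronger oscillation.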